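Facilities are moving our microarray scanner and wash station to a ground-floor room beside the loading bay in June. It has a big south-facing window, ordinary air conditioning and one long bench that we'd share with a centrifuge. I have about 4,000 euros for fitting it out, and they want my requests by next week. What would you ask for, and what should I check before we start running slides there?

I'd make ozone control the priority, because summer air and loading bay pollution can degrade Cy5 within minutes on dry slides. These are my requests, with rough allowances:

1. Get an ozone-scrubbing enclosure for washing, drying and, ideally, scanner loading (€2,000).
2. Buy an ozone monitor that reads reliably around 5 to 10 ppb, plus a temperature and humidity logger (€800, or borrow them).
3. Put the centrifuge on its own table, since vibration disturbs scanning (€300). Failing that, never spin during scans.
4. Fit a reflective blackout blind against heat and bleaching (€250).
5. Add a UPS for the scanner and computer (€450).

Ask facilities to cover door seals, sockets and network access, and to confirm that the air intake is away from the bay. If it isn't, request carbon filtration or another room.

Log conditions for a week, including deliveries and hot afternoons. Aim for ozone below about 5 ppb in the enclosure, a steady 20 to 25°C and humidity within the scanner's specification. Keep the bench out of the air conditioning draught.

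Ask the manufacturer about transport locks and recalibration. Run the same control DNA before and after moving, comparing signal, background and noise. A selective drop in red signal points to ozone.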